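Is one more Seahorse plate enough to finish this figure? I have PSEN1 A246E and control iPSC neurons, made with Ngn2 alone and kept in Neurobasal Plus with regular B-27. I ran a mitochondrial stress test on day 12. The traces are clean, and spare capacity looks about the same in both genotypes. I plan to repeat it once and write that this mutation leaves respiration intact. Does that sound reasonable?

Best answer: Change the feed before you repeat it, because the antioxidants in regular B-27 may be hiding a deficit. When doxycycline comes off on day 5, put every line into 2% B-27 minus antioxidants and make that your main comparison. Assay on day 20 as well as day 12. Ngn2-only neurons can need that long to show reduced spare capacity, whereas adding miR-9/9* and miR-124 can reveal it by day 12. Not every lab sees this effect, so keep some wells in regular B-27 to test it in your lines.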